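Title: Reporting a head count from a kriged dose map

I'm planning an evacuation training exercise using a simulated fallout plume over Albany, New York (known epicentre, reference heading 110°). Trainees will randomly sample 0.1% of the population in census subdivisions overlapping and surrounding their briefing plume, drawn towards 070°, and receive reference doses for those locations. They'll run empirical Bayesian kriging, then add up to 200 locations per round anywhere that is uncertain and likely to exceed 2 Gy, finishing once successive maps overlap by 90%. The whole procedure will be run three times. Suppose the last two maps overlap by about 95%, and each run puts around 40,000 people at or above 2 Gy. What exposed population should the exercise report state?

Let's draw two lines from the epicentre, at 070° and 110°. Our first worry is that trainees sample along the wrong one and never find the plume. The lines are roughly 3.5 km apart at 5 km out, and 7 km apart at 10 km. Towns around Albany are roughly that wide or wider, so including the surrounding subdivisions should put samples across much of the true plume, especially near the shared origin.

Now we can count likely hits. At 0.1%, an exposed population of around 40,000 gives roughly 40 initial readings at or above 2 Gy with full coverage, and about ten even with only a quarter covered. Those readings are reference doses, and kriging follows them without knowing the briefing heading. Later rounds can add 200 points anywhere, so the map should swing towards 110°. For the wind error to dominate, we would need almost no initial hits or follow-up confined to the wrong sector, and neither fits this design.

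Our other worry is that a stable map can still be incomplete. The 95% overlap measures agreement between rounds, and all three runs could trim the same narrow, thinly sampled tail. However, we are counting people, and the initial sampling follows people. Within the sampled area, a patch holding 4,000 residents would expect four readings and escape them only about 2% of the time in one run. Some loss at the edges or distant tip is plausible, but repeatedly missing a major population centre is unlikely.

We should therefore report an estimated 40,000 people at or above 2 Gy, labelled as the kriged estimate and accompanied by the range across the three runs. The 95% should be described as convergence, without implying a 5% error margin. Since the reference plume is available, we can list its count alongside to show trainees any shortfall.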